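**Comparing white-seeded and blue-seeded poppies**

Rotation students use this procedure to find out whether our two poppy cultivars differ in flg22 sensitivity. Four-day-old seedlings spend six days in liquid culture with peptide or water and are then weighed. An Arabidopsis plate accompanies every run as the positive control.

1. Make the poppies' liquid MS without sucrose. The standard 1% can suppress the weight difference, making a responsive cultivar seem insensitive.
2. On your first run, duplicate the water and peptide wells with 1% sucrose, matching everything else. Evidence for this masking is sparse, and these wells test it directly.
3. Read the Arabidopsis plate only as proof of active peptide, because it responds even in medium unsuitable for poppy.
4. Consider a genetic explanation for a missing response only after testing without sugar, since the medium alone may account for it.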